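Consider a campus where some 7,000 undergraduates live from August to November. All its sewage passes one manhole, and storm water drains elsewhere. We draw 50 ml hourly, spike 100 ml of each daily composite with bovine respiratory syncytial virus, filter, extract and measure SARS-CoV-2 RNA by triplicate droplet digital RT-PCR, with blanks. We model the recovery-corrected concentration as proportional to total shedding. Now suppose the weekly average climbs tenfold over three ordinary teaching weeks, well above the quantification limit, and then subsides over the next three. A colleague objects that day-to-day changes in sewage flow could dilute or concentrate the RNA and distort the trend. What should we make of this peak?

Concentration is the RNA shed divided by the sewage volume, so the colleague's mechanism is real. To create this peak alone, however, flow would have to fall to a tenth of normal over three weeks and then recover over three more. With a stable resident population, ordinary teaching and storm water drained elsewhere, daily flow probably varies by a few tens of percent, as a rough estimate. Hourly compositing and weekly averaging smooth short fluctuations further. Even a sustained halving of flow would leave a fivefold rise in load.

Changing recovery or inhibition could also shift the measurement, but the bovine virus spike tracks these approximately, and the blanks check for contamination. Well above the quantification limit, the remaining analytical error is unlikely to produce a sustained tenfold rise and fall.

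The peak should therefore be read as a real, roughly tenfold increase in total SARS-CoV-2 shedding on campus, most likely a wave of infection that then receded. Flow data would refine its height without changing that conclusion. It need not mean exactly ten times as many infected students, because shedding varies between people and over an infection.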